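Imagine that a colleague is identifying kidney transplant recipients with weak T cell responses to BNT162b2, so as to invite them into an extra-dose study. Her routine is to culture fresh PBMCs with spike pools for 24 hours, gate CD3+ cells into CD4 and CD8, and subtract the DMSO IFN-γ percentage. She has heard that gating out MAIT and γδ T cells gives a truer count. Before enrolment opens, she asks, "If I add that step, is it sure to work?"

No, it isn't certain. Those exclusions are workable, but they have not been shown to outperform ordinary gates. The firmer choice is an eight-hour stimulation, at which point only conventional T cells are producing IFN-γ.

Her routine does need attention. After 24 hours with spike peptides, most IFN-γ+ cells in vaccinee PBMCs are bystanders, activated in an IFN-γ receptor-dependent manner. Her CD3 gate deals with NK cells, but MAIT and γδ T cells can remain and might lift a weak responder above her cutoff. The DMSO well lacks this peptide-driven signal, and a CD69 gate would admit activated MAIT cells.

If she wants to retain 24 hours, she should stain a few known responders for TCRγδ, Vα7.2 and CD161. She should then compare their DMSO-corrected CD4 and CD8 values before and after removing TCRγδ+ and Vα7.2+ CD161-high cells. Agreement lets her keep her routine, while a material difference calls for the exclusions or the shorter culture.

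If there is no time for that comparison, she should stimulate every patient's cells for eight hours, with brefeldin A and monensin during the last four.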